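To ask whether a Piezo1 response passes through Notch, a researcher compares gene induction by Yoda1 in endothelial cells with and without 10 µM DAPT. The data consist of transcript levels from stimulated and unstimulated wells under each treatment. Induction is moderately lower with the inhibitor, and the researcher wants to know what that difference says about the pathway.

Induction arises from calcium entry, C, acting through Notch cleavage, N, and possibly other routes, so R = f(C, N). Attributing a fall in R to blocked cleavage requires unchanged C. Yet DAPT can lower C by roughly a third, on limited evidence, so R could fall even if N were irrelevant.

Therefore, record calcium with DAPT present and calculate its loss as 1 − (DAPT area / vehicle area), using control-subtracted traces. Then block cleavage with the ADAM10 inhibitor GI254023X at 5 µM, confirming that C holds steady. If R still falls, pathway dependence is supported.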